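A cell biologist would naturally assume that equally bright cells have drunk equal amounts of fluorescent dextran. But fly cells begin returning this tracer within minutes. An actin inhibitor slows both intake and return, so with long labelling the treated cells catch up and their defect vanishes.

My other reading concerns astrocytes, support cells in the mouse brain. Sisters lying side by side look newly divided, yet such pairs stay common after division almost stops, probably because some never separate. In both examples, lingering inflates a tally, so I should expect quick departure to deflate one.

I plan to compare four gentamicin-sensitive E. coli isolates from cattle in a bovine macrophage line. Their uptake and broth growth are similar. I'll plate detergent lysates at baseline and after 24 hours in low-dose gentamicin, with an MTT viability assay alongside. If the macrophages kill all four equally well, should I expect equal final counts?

Only if the four also stay put equally, because I'm reading a rate from what remains in one place. The macrophage holds bacteria as the fly cell holds dextran, and any that emerge die in gentamicin. A frequent leaver would give fewer colonies and seem better cleared, even with normal MTT values. Release differs among isolates in human THP-1 cells, so it is worth suspecting in this line.

To find out, I'll wash twice at 22 hours, add antibiotic-free medium, and plate the entire supernatant and the lysate at 24. Beside retention, I'll report the supernatant's share of the combined count. Broth turbidity can't tell me whether sparse bacteria divide during those two hours. For each isolate I'll take timed colony counts of macrophage-free supernatant, and cut the interval if they increase.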